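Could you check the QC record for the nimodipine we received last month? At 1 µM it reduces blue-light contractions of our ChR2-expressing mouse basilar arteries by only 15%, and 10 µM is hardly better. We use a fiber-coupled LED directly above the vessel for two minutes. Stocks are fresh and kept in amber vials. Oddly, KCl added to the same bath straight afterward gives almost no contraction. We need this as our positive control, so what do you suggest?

I can't access your QC records, but the supplier can provide the certificate of analysis for your lot. The missing KCl response suggests that the nimodipine is working and your light is too bright. Strong light can contract ChR2-expressing arteries almost fully despite L-type block, apparently by admitting calcium through ChR2 itself. It can also alkalinize the cells.

The quickest test is to apply 60 mM KCl before and after illumination in fresh segments, one with vehicle and one pretreated for 20 minutes with 1 µM nimodipine.

- If nimodipine blocks both KCl responses while vehicle responses hold, light is probably bypassing L-type channels.
- If KCl fails after light in vehicle too, suspect heating or phototoxicity. Move the fiber back, reduce power and check an opsin-negative vessel.
- If nimodipine fails to block KCl before illumination, check the dilution and try another lot.

To avoid the bypass, measure irradiance at the vessel and record light-response curves with and without 1 µM nimodipine, starting at 0.01 mW/mm². Work below the highest intensity giving about 95% block, accepting submaximal force. This ceiling is roughly 0.1 mW/mm² in aorta, but find your own for basilar arteries.

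Local photolysis could mimic the bypass, with intact drug diffusing back once the light stops. Nimodipine absorbs little at 470 nm, so this matters mainly if your LED emits violet light, which a 450 nm long-pass filter removes.

Also try 10 to 30 µM diltiazem, which tolerates blue light but would be bypassed too. If it blocks the light response, use it as your positive control. Otherwise, validate nimodipine against KCl while you reduce the intensity.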